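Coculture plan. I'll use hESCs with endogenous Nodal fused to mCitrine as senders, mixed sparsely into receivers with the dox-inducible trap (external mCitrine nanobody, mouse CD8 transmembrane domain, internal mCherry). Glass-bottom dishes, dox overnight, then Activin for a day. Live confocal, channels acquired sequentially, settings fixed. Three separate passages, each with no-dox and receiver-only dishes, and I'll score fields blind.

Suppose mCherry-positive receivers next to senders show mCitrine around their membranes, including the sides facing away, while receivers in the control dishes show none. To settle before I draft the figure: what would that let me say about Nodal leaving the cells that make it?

I picture myself as a tagged Nodal molecule, made after Activin arrives. I pass through the sender's secretory pathway and emerge beside a receiver already coated with nanobody. It grips my mCitrine, which it can only reach once I am outside. Could my glow be mCherry bleed-through or autofluorescence instead? The blank induced receiver-only dishes make that very unlikely, and the no-dox dishes show that my accumulation needs the trap.

Now I wait, perhaps for hours, before imaging. My anchor drifts in a fluid membrane at roughly 0.1 µm² per second, enough to carry me around the cell in tens of minutes. I could therefore appear on the far side even if I was caught right at the contact with my sender. By then I am no longer free Nodal, and my position says little about where I would have gone.

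So I would write that endogenous tagged Nodal reaches the extracellular space and can be captured by neighbouring cells. I would present the far-side signal as compatible with movement of the loaded trap, without claiming that Nodal diffused freely around the receiver, transfers without contact, or normally travels any particular distance.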